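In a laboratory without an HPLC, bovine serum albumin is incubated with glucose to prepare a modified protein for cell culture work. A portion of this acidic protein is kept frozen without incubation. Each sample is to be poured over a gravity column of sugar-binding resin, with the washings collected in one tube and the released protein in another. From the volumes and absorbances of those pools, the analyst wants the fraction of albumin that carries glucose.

Most people would first try the familiar boronate buffer of 250 mM ammonium acetate with magnesium chloride. To see why that can mislead, consider what reaches the second tube.

Let g be the true glycated fraction, c the share of it captured, and n the share of unglycated protein retained. With complete elution, the measured fraction is

f = cg + n(1 − g).

Thus f tracks g when c is near one and n is near zero. When g is small, almost all of n appears as false glycation. Salt is added to improve c, but for acidic proteins it can raise n greatly. An unincubated control has little g, so changes in its binding mainly reveal n. The procedure follows from this.

1. Remove glucose and small absorbing compounds from both samples by gel filtration.
2. Equilibrate, load and wash with 100 mM ammonium acetate alone, adjusted to pH 8.6 with NaOH. Collect until absorbance returns to baseline.
3. Release the protein with that buffer containing 400 mM sorbitol. Clean with 100 mM acetic acid if the resin permits, and re-equilibrate.
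4. Minimize n by repeating both samples at higher and lower salt. Adopt the lowest control binding that remains reproducible.
5. Test the assumption of complete elution by showing that extra sorbitol recovers no more protein.
6. Multiply each pool's blank-corrected absorbance at 280 nm by its volume, giving E for eluate and W for washings. Report the apparent fraction f = E / (E + W) for sample and control.
7. Send both pools for intact mass analysis. Plentiful +162 Da adducts in the washings mean c is too low, the only reason to restore salt. Unglycated stress products in the eluate mean incubation has changed n, so subtracting the control will fail.

The algebra holds for any format, but the concentrations come from one fungal enzyme on one HPLC column type. Steps 4, 5 and 7 establish whether they suit albumin on this resin.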